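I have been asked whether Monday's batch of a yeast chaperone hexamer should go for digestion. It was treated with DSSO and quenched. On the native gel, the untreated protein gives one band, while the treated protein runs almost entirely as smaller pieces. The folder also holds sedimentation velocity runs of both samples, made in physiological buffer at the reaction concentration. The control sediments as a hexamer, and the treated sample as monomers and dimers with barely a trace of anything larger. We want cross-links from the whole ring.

My first reading is that the ring has fallen apart. Is there any reason to doubt that? DSSO can leave a weakly associated complex whole in the tube yet liable to separate during electrophoresis. If the gel were my only evidence, I would compare treated and untreated protein by size-exclusion chromatography before throwing anything away.

But the sedimentation runs already tell me what is in solution. They involved no gel, they used our working concentration, and the control held together under the same conditions. The treated protein really has dissociated, and a column would only answer the same question again. With a substantial hexamer population I could purify the intact fraction, but a trace will not supply a digest.

I will reject this batch. For the next one, I will set up small reactions with less DSSO, along with a solvent-only control to see whether the DMSO is responsible. Once I have a condition that preserves the hexamer, I can scale it up and book the mass spectrometer.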